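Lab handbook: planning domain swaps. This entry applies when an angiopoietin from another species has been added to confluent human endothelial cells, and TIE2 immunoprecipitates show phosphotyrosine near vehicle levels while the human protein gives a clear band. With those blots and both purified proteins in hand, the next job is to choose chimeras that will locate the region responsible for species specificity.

Establish that the restriction exists before ordering constructs. A weak ligand may activate only a little TIE2 at cell contacts, which blotting averages with all the remaining receptor.

1. Treat confluent coverslips for one hour, titrating from a few hundred ng/mL. Confluence supplies the junctions.
2. Include vehicle, angiopoietin-1 and angiopoietin-2 to show baseline, activation and recruitment with little activation, respectively.
3. Fix and stain total TIE2, phospho-TIE2 (Tyr992) and nuclei. Keep imaging settings identical and unsaturated so intensities are comparable.
4. Outline several hundred random junctions per condition with the phospho channel hidden, to avoid favoring bright ones.
5. **Divide phospho-TIE2 by total TIE2 within each outline, after subtracting background.** This is the decisive step, because it excludes receptor elsewhere and corrects for accumulation.
6. Compare with vehicle across at least three experiments, since junctions are not independent replicates.

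A reproducible rise means the protein does work on human cells, so your chimeras would map differences in strength. Pursue restriction only if imaging is also negative and the controls worked. This readout has been tried on few ligands, so verify staining by TIE2 knockdown.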